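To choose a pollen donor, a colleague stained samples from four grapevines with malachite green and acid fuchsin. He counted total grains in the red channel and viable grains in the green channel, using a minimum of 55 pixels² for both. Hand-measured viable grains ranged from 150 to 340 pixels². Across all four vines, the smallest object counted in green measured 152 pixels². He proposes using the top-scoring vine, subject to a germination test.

His counts can stand. A shared low minimum inflates viability when small stained blobs beside viable grains get counted in green but not in red. The remedy in that case is to lift the green minimum to just below real viable grains. Here, however, even the smallest green object is the size of a whole viable grain, so no small blobs entered the count and a higher cutoff would remove nothing. He should calculate 100 × green / red as usual and go ahead with the germination test.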